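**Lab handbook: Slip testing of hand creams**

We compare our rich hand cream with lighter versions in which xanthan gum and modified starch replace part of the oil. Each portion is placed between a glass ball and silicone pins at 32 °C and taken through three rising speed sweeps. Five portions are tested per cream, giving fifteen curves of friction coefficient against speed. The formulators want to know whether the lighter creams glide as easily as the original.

Report three mean curves per cream, one for each sweep number, and include the first. Rubbing can alter an emulsion, so later passes may describe a different material.

1. Fix the load, sweep duration and rest times, because every portion needs the same history of shear and warmth.
2. At each speed, calculate the mean and standard deviation of the five first sweeps. Repeat for the second and third. Only fresh portions are replicates.
3. Compare creams within each sweep number. A thickened cream may start with more drag and catch up as it breaks down. Deleting sweep 1 as running-in would conceal this, and averaging everything would dilute it.
4. Calculate (μ₁ − μ₃)/μ₁ for each portion, using peak friction in sweeps 1 and 3, to show how much each cream changes.
5. Clean and reuse the pins within a batch. If high initial friction returns with fresh cream, permanent wear cannot explain the fall.

This behavior is not assured in every cream. Pool sweeps only if they agree within replicate scatter for all products.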